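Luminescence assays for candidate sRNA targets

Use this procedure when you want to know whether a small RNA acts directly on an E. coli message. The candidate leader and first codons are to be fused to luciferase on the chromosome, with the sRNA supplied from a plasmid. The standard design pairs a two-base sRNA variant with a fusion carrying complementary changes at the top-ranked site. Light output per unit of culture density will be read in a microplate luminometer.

1. Run the standard design first, including empty-vector wells. If the altered fusion responds only to the variant and the original only to wild-type sRNA, accept pairing and stop. Other predicted sites do not weaken a clean switch.

2. If rescue fails, do not record the target as indirect. When the same sRNA bases match two sites, one repair can be insufficient despite direct pairing. This is known for one plasmid-overexpressed OxyS mutant with nusG translational reporters, where single repairs leave some wild-type repression and the double repair switches specificity. The suspected reason is that both sites pair. For any other pair, the following steps test whether the same remedy works.

3. Check the variant's abundance by northern blot. Redesign it if it does not accumulate, because further target mutations cannot restore an RNA that is missing.

4. Search around the top site for another match to the wild-type version of the mutated segment. Include sequence upstream of the ribosome-binding site, which a narrow search can miss.

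5. If you find a match, make a fusion compensated there alone and another compensated at both sites. Always include the combined fusion, since each single repair can fail by itself.

6. Plate all four fusions with empty vector, wild-type sRNA and variant sRNA. These twelve combinations reveal both loss of the old response and gain of the new one.

7. Calculate fold repression as a fusion's density-corrected light with empty vector divided by the same fusion's value with sRNA. Leader changes can brighten or dim a fusion by themselves, so baselines must not be shared.

8. If no fusion switches, enter the target as unresolved. Examine sRNA levels, leader folding and indirect regulation, and try another compensatory pair at the top site.

9. If any altered fusion switches, the interaction is direct. Rescue by the combined fusion does not demonstrate that both sites bind, so list the changes required and enter the target as directly paired.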